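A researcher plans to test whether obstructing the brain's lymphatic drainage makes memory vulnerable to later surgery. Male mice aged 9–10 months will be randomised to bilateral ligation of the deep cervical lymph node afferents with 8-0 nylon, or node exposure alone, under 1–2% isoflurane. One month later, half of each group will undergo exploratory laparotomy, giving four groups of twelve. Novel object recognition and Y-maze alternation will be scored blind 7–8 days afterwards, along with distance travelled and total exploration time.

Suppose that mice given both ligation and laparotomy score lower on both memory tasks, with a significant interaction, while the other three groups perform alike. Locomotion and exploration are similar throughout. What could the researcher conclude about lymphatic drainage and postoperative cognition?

The first thing I would ask is what separates your ligated mice from their controls besides drainage. Both have anaesthesia, neck dissection and a month to recover, so those effects should cancel. Only the ligated mice retain sutures, and they might have slightly more local injury. A simple additive effect of that would drop out of the interaction, so to mislead you it would have to stay behaviourally silent yet amplify the response to an operation a month later. Fine nylon provokes little reaction, which makes this much less likely than an effect of the obstruction itself. Showing reduced tracer delivery to the nodes at that time would strengthen the attribution.

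I would also consider whether the combined procedures simply leave mice sicker, since pain or lethargy need not cancel between groups. However, illness sufficient to depress two memory scores a week after surgery should also reduce movement or exploration, and you find neither. Both scores are proportions as well, which limits their sensitivity to small differences in activity.

Finally, laparotomy brings a second anaesthetic along with the abdominal injury. Both laparotomy groups receive it, so it cannot by itself explain the difference between them. It only means that the challenge you have tested is surgery and anaesthesia together, which suits a question about postoperative cognition.

You could reasonably conclude that prior obstruction of deep cervical lymphatic drainage makes these middle-aged male mice vulnerable to impaired recognition and spatial working memory 7–8 days after surgery, when neither procedure alone produces a detectable deficit. Randomisation, the sham operation and the interaction support a causal reading. The result leaves open whether ligation creates a new deficit or prolongs a normally brief one, and whether the mechanism involves waste clearance or immune signalling.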